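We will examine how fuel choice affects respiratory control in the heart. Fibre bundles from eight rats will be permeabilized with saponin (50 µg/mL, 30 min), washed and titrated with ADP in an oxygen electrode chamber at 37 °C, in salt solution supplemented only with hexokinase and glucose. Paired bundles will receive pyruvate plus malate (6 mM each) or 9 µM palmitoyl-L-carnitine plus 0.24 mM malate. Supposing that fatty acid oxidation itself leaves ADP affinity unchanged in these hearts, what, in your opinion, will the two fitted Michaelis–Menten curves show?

The medium contains no albumin to bind palmitoyl-L-carnitine, which is an amphiphile. That deserves a look because the high apparent Km for ADP in permeabilized heart fibres depends partly on an intact outer mitochondrial membrane. To lower it by detergent action, the substrate would have to accumulate enough to open that membrane. However, 9 µM is at the low end of the range used to support well-coupled respiration, and disruption generally takes several tens of micromolar or more. The small amount added also spreads among all the membranes in the bundle and is continually oxidized. Damage sufficient to shift the curve is unlikely.

On your assumption, I expect two hyperbolic curves with similar apparent Km values, roughly 200 to 400 µM ADP, far above the few tens of micromolar typical of isolated mitochondria. Hexokinase and glucose will regenerate ADP and keep each step steady. The plateau may be somewhat lower with palmitoyl-L-carnitine, since maximal flux depends on the fuel. Once basal respiration is subtracted and each curve is scaled to its own maximum, the two should nearly coincide.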